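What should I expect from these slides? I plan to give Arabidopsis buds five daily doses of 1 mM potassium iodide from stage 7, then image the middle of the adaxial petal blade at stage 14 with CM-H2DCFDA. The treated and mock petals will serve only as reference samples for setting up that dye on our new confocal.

Prolonged scavenging can disturb the chemical neighbours of its target, and their effects then get attributed to the target. With this regimen, the petals' superoxide signal can rise while H2O2 falls. The cause is unknown and labs' findings vary, so anyone explaining a phenotype should check with dihydroethidium as well.

That mistake, however, requires a biological outcome to be credited to peroxide loss. You only want reference samples for the peroxide dye, at a dose and stage where iodide lowers its signal.

Expect the treated petals to be dimmer, and proceed as usual. Stain in 10 µM dye for 30 minutes, wash three times, excite at 488 nm and collect 500–570 nm. Set the gain on mock petals and hold it fixed. After background subtraction, the treated-to-mock ratio should be below one.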